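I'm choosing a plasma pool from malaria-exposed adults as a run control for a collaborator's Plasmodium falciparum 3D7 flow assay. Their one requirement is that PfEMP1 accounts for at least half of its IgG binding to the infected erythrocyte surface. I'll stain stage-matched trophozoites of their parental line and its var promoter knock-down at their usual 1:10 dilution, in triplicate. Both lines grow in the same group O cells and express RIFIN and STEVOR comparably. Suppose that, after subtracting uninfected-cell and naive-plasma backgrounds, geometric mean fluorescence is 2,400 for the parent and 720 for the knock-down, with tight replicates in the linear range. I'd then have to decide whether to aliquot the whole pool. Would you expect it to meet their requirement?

With those numbers, the knock-down removes 1,680 of 2,400 units, or 70 percent of the specific signal. For the pool to fail, binding to everything other than PfEMP1 on the parent would have to exceed 1,200, so the knock-down would need to understate that binding by more than 40 percent.

Could the lines differ that much for another reason? Younger parasites or different donor cells could lower the signal, but you have matched both. Loss of RIFIN or STEVOR would be wrongly credited to PfEMP1, but their expression is comparable. Your subtractions deal with red cell antibodies and general stickiness. Some other surface antigen could have changed, though it would have to be a major target to close that gap. Any PfEMP1 remaining on the knock-down works in your favour, because it makes 70 percent an underestimate.

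The dilution deserves a thought, since 1:10 is concentrated and a linear detector does not guarantee linear antibody binding. With much more plasma, the strongest antibodies would saturate their targets while weaker ones kept adding signal. With much less, the most abundant, tightly binding antibodies would dominate. The PfEMP1 share could therefore shift with dilution, but your collaborator works at 1:10, and that is where the control has to qualify.

Concentrated plasma can also agglutinate the most heavily coated cells, removing them from a singlet gate, or leave the secondary antibody limiting. Both should depress the brighter parent more than the knock-down, shrinking the difference. Tight triplicates make random error an unlikely explanation for a margin this wide.

So yes, if you get those values, I would expect the pool to meet the requirement, and I would aliquot all of it without further testing. Mix it well, freeze single-use volumes, and describe it as about 70 percent PfEMP1-dependent on their 3D7 line at 1:10. I am confident it would clear half, though less sure of the exact percentage.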